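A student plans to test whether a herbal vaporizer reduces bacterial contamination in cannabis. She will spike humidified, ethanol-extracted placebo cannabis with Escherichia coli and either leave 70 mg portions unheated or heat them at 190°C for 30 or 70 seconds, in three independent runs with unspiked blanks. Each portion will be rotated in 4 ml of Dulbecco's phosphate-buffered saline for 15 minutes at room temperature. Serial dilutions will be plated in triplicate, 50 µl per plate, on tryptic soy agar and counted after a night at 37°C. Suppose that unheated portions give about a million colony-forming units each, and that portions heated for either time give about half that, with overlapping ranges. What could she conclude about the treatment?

I picture an E. coli cell sitting on a damp plant fragment as the heater comes on. If it really reached 190°C, it would die almost immediately. But that is the device setting, and the cell is sheltered by poorly conducting material and cooled by evaporating water. Exposed cells could die while others stay cool enough for 70 seconds. Substantial survival is therefore plausible, and it reflects the treatment as delivered.

Next the cell spends 15 minutes in buffered saline, where it should neither grow appreciably nor die. Could it stay stuck to the plant material and go uncounted? Some will, but a similar fractional loss from heated and unheated portions cancels in the ratio. To disguise even a 99% kill as a halving, heating would have to improve recovery about fiftyfold. That seems very unlikely for freshly added bacteria rotated in a large excess of buffer. If drying made them stick more firmly, true survival would be higher still.

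Then the cell lands on agar, perhaps heat-injured. Tryptic soy agar is nonselective and allows many injured cells to repair, although a few may be too slow to form colonies overnight. That could contribute to a twofold drop, but it would again flatter the treatment. The counts themselves are comfortable, since a million cells in 4 ml gives about 125 colonies per plate at a hundredfold dilution, against about 60 after heating.

I think she can conclude that 30 or 70 seconds at this setting does not meaningfully decontaminate the material. The apparent reduction is only about 0.3 log, the overlapping ranges leave even that uncertain, and roughly half a million culturable bacteria remain, with no evident benefit from longer heating. This applies to E. coli on humidified placebo in this device, and it does not tell her how many bacteria reach the inhaled vapour.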